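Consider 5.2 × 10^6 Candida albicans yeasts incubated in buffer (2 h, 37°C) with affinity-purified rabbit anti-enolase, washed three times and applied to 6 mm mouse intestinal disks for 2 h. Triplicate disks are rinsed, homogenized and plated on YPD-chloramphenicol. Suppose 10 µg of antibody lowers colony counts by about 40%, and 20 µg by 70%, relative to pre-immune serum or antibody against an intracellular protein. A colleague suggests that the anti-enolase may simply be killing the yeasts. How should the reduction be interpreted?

During the first two hours, a yeast sits in warm buffer while antibody binds enolase exposed on its wall. The enolase needed for glycolysis lies behind the plasma membrane, out of reach. Affinity-purified antibody brings no appreciable complement or phagocytes, the thick wall resists complement lysis anyway, and Candida readily survives this brief starvation. Some antibodies do impair fungi directly, but this one would have to kill about 70% of the cells to explain the result. On the disk, coated yeasts might meet resident phagocytes, but too few are accessible at the surface to make killing on that scale likely in two hours.

The yeast is also pelleted against its neighbours during three washes, so antibody could bridge cells into clumps that each yield one colony. The higher dose would require roughly three times as many cells per colony-forming unit as the controls, even after homogenization. However, 10 µg supplies roughly eight million IgG molecules per yeast, probably a large excess over exposed enolase, which favours coating over bridging. Resuspension and homogenization further separate loose aggregates. Clumping is therefore unlikely to account for most of the effect.

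Once on tissue at 37°C, the yeast finds nutrients and may begin a germ tube, exposing new, uncoated surface after free antibody has been removed. That would tend to weaken inhibition. A recently starved cell also has little time to divide, so differences in growth are unlikely to create a threefold gap.

The reduction is best read as dose-dependent inhibition of adhesion by antibody bound to surface enolase. This supports a role for enolase in attachment, although bound IgG could also obstruct neighbouring adhesins. Plating the washed inoculum and viewing it under a microscope would answer the colleague directly, with similar viable counts and little extra clumping the expected result.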